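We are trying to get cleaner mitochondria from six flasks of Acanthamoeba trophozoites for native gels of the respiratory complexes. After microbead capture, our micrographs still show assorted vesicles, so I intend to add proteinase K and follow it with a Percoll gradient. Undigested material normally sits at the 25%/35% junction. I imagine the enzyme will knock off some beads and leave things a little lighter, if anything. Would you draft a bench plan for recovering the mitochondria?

Plan to find them one step heavier, at 35%/50%. Undigested mitochondria reach 25%/35% with or without beads, so bead loss will not lift them. What the enzyme probably removes is a coat of light membranes from other organelles, without which they sink further. Collecting at or above your normal junction could miss most of the preparation.

1. Make 50% Percoll in 0.28 M sucrose from one part stock and one part double-strength buffer. Prepare 35% and 25% from it using isotonic buffer. Build two tubes with 2 mL of 50% beneath 2 mL of 35% and 4 mL of 25%. The densest layer is essential for catching your band.
2. Rinse the mitochondria free of inhibitors and keep an aliquot without enzyme for the second tube.
3. Find a proteinase K dose that clips surface proteins but leaves intermembrane-space proteins whole, and apply it for 10 minutes at room temperature.
4. Move to ice, add PMSF to 0.5 mM, and follow with two volumes of cold buffer containing inhibitors. Sediment for 6 minutes at 12,000 g and ease the pellet back into suspension.
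5. Load both tubes and run a swinging-bucket rotor at roughly 42,000 g for one hour at 4 °C.
6. Enter through the tube wall to avoid the lighter debris. Take about 2 mL from the treated 35%/50% junction and the control 25%/35% junction. Store each remaining junction separately.
7. Mix each harvest with 12 mL of isotonic buffer and recover it at 15,000 g for 10 minutes.
8. Probe both junctions for mitochondrial and contaminant markers. By electron microscopy, confirm that both membranes are present, and calculate the mitochondrial share of the area occupied by cellular material.

Do not reject the low band as damaged or accept it as pure on sight. The shift has been established in only one strain, and its cause has not been directly tested, so let your two tubes determine what goes on the gel.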